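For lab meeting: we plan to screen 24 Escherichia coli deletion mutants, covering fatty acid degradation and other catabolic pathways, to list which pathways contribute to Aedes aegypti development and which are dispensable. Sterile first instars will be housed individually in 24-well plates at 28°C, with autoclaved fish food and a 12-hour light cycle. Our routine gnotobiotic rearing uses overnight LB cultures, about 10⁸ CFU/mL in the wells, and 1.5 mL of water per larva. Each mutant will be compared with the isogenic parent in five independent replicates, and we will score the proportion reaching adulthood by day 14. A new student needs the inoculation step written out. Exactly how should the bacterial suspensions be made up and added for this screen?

My first instinct is to copy the routine, but I need to ask whether a catabolic defect could show itself under those conditions.

Adding culture directly would carry over spent LB, whose leftover nutrients might bypass a deleted pathway. Washing removes that concern. Mutants may also reach different overnight densities, which matching the suspensions corrects. Individual housing already eliminates larval competition, and the isogenic parent controls for strain background.

The dose is harder to dismiss. Each well would receive 1.5 mL × 10⁸ CFU/mL = 1.5 × 10⁸ cells, already built from LB. Catabolic pathways may matter mainly by letting bacteria multiply on fish food, and so large a starting population might support a larva with little further growth. I could then call a pathway dispensable because I had supplied the biomass it normally helps to make. Five replicates would only repeat that error.

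Would a small inoculum be too little? The parent should multiply on the food, although I cannot assume it will do so quickly enough. A low dose alone would also leave poor growth hard to distinguish from failure to supply something the larva needs. Keeping the routine dose alongside helps with both problems.

I would therefore give the student this procedure. For each replicate, grow every strain overnight in LB from a fresh colony at 37°C with shaking. Pellet at 5,000 × g for five minutes, wash twice in sterile PBS, and resuspend in sterile rearing water. Adjust to 10⁹ CFU/mL using an optical density calibration, then make four serial tenfold dilutions to obtain 10⁵ CFU/mL. Promptly add 150 µL of either suspension to 1.35 mL of sterile water containing the larva and a fixed food ration. This dilution, 0.15/1.5 = one tenth, gives 10⁸ or 10⁴ CFU/mL. Inoculate once, and compare each mutant with the parent at the same dose.

My two precautions are to plate the inocula and day-three well water for viable counts, and to include uninoculated wells. I am fairly confident that most mutants will resemble the parent at the high dose, and much less sure how many defects the low dose will reveal. I would list a pathway as dispensable on this diet only if development is normal at both.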